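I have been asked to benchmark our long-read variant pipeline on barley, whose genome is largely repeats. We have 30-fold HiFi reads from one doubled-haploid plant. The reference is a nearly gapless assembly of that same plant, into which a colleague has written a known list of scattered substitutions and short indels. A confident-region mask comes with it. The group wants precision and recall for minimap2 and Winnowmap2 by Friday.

Before trusting a mask in a cereal, I ask whether every read has somewhere correct to go. When a plant carries sequence that its reference lacks, reads from that sequence can settle confidently on related repeats and create false variants inside the scored regions. That is when I would expect Winnowmap2 to trail minimap2, and when I would simulate reads and filter them by origin.

Here the reference comes from the sequenced plant, and the small edits leave its structure intact. Essentially every read has a home, so that simulation is unnecessary. The ordinary masked benchmark is right, and I will proceed as follows.

1. I will convert the edit list into truth variants in the edited reference's coordinates. The plant's original bases become the alternate alleles, and every true genotype is homozygous. I will check that the mask uses those coordinates too.
2. I will prepare read sets at 10-fold, 20-fold and 30-fold coverage and map each with both aligners, without presuming a winner.
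3. I will run GATK HaplotypeCaller at ploidy 2, then drop calls whose quality by depth is under 2, raising the cutoff to 5 for single-base indels.
4. Within the mask, I will score SNVs and indels separately, once for finding the allele and once for getting the genotype right. Precision P is the fraction of calls that are true, recall R is the fraction of true variants recovered, and F1 is 2PR/(P+R).
5. I will inspect the remaining errors. Scattered heterozygous indels that multiply with depth would point to sequencing artifacts.

On Friday I will recommend whichever aligner scores better, stating that the figures describe a sample well represented by its reference.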